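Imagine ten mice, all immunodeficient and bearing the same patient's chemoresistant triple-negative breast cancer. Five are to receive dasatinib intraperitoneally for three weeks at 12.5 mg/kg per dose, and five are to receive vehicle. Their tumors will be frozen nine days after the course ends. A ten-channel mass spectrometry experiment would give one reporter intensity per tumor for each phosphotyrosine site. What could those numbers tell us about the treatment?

Tumors of this kind still carry less phosphate on Src family kinases, their substrates, DDR1 and ephrin receptors one to three weeks after this regimen. Predicting no difference from dasatinib's short half-life therefore gives the wrong answer at day nine.

To extract the difference, write a site's intensity as approximately I = k × L × A × f. Here k is the peptide's detection efficiency, L is loading, A is protein abundance, and f is the fraction phosphorylated.

The immunoprecipitation supernatant contains the bulk of the peptides, so its channel median, M, tracks L. Taking J = I / M removes loading. Because k is shared across channels, it cancels in R = log2(J / mean vehicle J).

R thus compares A × f between a tumor and its controls, and will tend to be negative at the drug's targets. Either factor could lower it, so R alone cannot establish continuing inhibition.

Keep all ten tumors, compute R, test the arms with Benjamini–Hochberg correction, and identify the targets that fall together before injecting any further mice.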